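A hasty reader of a disappointing mouthwash test would call its antiseptic weak. Yet cetylpyridinium chloride can work far better alone than alongside the more plentiful preservative benzoate, probably because the two cluster together. An ingredient included for a supporting job can, when abundant, depress the very activity being measured.

**Exercise.**

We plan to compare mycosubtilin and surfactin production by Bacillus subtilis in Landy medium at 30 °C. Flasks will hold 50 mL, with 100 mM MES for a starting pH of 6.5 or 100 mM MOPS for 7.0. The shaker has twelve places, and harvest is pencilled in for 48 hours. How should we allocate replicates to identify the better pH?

**Solution.** A concentrated supporting ingredient changes along with the variable under test, so any effect of its own will recur in every replicate. The buffer corresponds to the preservative, and production to antiseptic activity, though no common mechanism is implied. If MES depresses production, extra flasks will only make a false verdict against pH 6.5 more convincing.

In fact, 100 mM MES can leave about a sixth as much mycosubtilin as MOPS at the same starting pH, and little surfactin. The evidence covers one strain, and a contaminant could be responsible.

Use 100 mM MOPS alone (20.9 g/L free acid), accepting slightly more drift. Assign four flasks to pH 6.5, four to 7.0 and four to unbuffered controls. Replace the single harvest with measurements of pH, biomass and both products every 12 hours for at least 72 hours, because surfactin can arrive late while mycosubtilin peaks and declines.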